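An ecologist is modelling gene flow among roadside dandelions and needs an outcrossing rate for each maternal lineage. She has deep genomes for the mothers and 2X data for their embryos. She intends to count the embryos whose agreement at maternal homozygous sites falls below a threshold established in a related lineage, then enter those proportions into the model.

Let t be the true outcrossing rate and a the chance that other embryos fail. If all outcrossed embryos fail, the counted proportion is

p = t + (1 − t)a.

Some genotypes mismatch their own DNA so much that a approaches one, even with ploidy, coverage and kit matched. Then p approaches one regardless of t.

She should therefore sequence one to three independent libraries per mother at 2X, compare their scores, and give low-scoring groups their own fifth-percentile cutoffs. After recounting, a is nominally 0.05, so t ≈ (p − 0.05)/0.95. Few replicates make this approximate, so unusual lineages need checking by seed flow cytometry.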